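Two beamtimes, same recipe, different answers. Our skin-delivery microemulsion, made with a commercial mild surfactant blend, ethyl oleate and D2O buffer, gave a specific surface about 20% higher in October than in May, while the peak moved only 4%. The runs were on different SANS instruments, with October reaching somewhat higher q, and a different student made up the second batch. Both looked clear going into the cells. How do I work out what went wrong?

My best bet is the analysis or intensity calibration. At fixed oil and water fractions, spacing scales inversely with specific surface, so a real 20% increase should have moved the peak about 20% too.

First, refit both runs over the same q window, well above the peak. A plot of Iq⁴ against q⁴ gives the background as its slope and the Porod constant as its intercept. October's extra range pins the background better, while May's may have been oversubtracted. Use the same interface roughness for both.

Check whether the blend contains sugar surfactants. Their bulky headgroups may add high-q scattering that inflates the area, perhaps more over October's range. Fix the background independently if you can, since a free one can hide this, and look for a plateau in roughness-corrected Iq⁴. With one, call the area apparent. Without one, report the spacing instead.

Next, calculate the specific surface from the Porod constant divided by the invariant, extrapolating both curves identically. This cancels the absolute scale. If the gap closes, check cell thickness, transmissions and calibration standards, since instruments can easily differ by 10%. A constant ratio between the curves, background included, points the same way.

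Only then suspect the batch. A different surfactant lot or water content could explain the 4% shift, and any H2O changes the contrast, so compare the students' weighings, lot numbers and buffer preparation, along with the cell temperatures. Clarity tells you little about any of these.

If it remains unresolved, run both batches back to back by SAXS or mail-in SANS, remaking them if they have aged. Take one sealed reference sample to every future beamtime.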